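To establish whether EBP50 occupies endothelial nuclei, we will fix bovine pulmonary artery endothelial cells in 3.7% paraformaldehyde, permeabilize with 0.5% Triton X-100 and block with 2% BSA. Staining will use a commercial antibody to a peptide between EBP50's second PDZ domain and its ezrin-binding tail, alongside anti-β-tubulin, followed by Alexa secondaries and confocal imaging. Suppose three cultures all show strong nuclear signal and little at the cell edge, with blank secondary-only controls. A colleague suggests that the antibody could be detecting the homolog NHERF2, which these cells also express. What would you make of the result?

If the nuclear assignment proved wrong despite blank controls, the likeliest failing step would be recognition by the primary antibody. Secondary-only controls cannot test this, and three cultures would reproduce the same cross-reaction faithfully.

For NHERF2 to be responsible, the antibody would have to bind it well enough to dominate the image, and NHERF2 would have to be predominantly nuclear in these cells. The first condition is unlikely because the two proteins are most alike in their PDZ domains and, to a lesser extent, their ezrin-binding tails. The intervening linker, from which this peptide comes, is much more divergent. The second condition also fits poorly. Although NHERF2 can enter nuclei, it mainly acts as a scaffold for membrane and ERM proteins in endothelium, so substantial cross-reaction should add cytoplasmic or peripheral staining. Little is seen at the edge.

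The unexpected location might itself suggest an artifact, since EBP50 is best known at the apical membrane of epithelia. However, its distribution varies with cell type. Crosslinking before Triton treatment should retain a cortical pool, and extraction would hardly create a strong nuclear one. Confocal sections through the nucleus also distinguish internal signal from overlying cytoplasm.

The result is best read as showing that EBP50 is predominantly nuclear in these cells, with NHERF2 an unlikely explanation. Aligning the peptide against bovine NHERF2 is a quick way to answer the colleague. Loss of staining after EBP50 knockdown would provide formal antibody validation, and the expected outcome is that the nuclear signal would fade.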